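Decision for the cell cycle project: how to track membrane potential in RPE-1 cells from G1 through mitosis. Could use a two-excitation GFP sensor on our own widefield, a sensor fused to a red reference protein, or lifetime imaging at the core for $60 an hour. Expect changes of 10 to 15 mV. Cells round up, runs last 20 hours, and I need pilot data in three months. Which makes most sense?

I'd use the two-excitation sensor on your own widefield. Both signals come from one protein, so the ratio tolerates expression changes, whereas a red reference matures and bleaches differently. Lifetime imaging costs $1,200 per run, so save it for short validation sessions.

Spend the first two weeks checking that you can resolve 10 mV, ideally by patch clamp, and that overnight drift is smaller than that. Then image a stable line every 10 minutes in low-fluorescence medium, keeping violet exposure low enough that division timing stays normal. Align a few dozen cells to anaphase and average.

Rounding is your main risk because it changes how membrane and internal fluorescence mix. Internal sensor can be dark under blue excitation yet bright under violet, mimicking depolarization even after autofluorescence subtraction. Measure both channels on the same thin membrane rim traced in the blue image, excluding any internal spots seen in violet. Run a voltage-insensitive mutant through mitosis too. If its ratio shifts comparably, switch to confocal lifetime snapshots of staged cells.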